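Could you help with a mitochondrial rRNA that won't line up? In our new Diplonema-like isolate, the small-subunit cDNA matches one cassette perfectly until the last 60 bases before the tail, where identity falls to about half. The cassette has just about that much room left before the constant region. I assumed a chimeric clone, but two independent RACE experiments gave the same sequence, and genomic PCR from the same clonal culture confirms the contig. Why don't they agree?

My best bet is RNA editing. Diplonemid mitochondria have dense clusters of C-to-U and A-to-I substitutions, including in the small-subunit rRNA of Diplonema papillatum. They often lie at module ends, and your cassette has room for the stretch, so both your sequences are probably right.

Align those 60 bases without gaps, in the sense orientation, and tally the mismatches. Editing predicts genomic C read as T and genomic A read as G, since inosine is copied as G. Converting every C to T and A to G in both sequences should restore the match, apart from any appended Us just before the tail. If so, annotate one module with an edited end. For confirmation, look for partly edited precursors in RNA reads, mapping with the same conversion.

If the mismatches are of every kind, the end may be a separate trans-spliced module. Search your raw genomic reads with those 60 cDNA bases alone, again with the conversion, since even a short word size can miss heavily edited sequence.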